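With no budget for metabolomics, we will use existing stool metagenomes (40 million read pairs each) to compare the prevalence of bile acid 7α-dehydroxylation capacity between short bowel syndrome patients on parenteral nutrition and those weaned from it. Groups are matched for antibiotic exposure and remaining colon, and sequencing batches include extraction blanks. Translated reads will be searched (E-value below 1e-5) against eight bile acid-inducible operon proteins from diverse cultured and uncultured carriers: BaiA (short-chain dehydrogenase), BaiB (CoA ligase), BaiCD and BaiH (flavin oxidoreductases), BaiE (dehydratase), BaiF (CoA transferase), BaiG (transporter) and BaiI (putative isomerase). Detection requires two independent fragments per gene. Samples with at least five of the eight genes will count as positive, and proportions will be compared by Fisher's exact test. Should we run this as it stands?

The design covers several obvious concerns. Matching addresses antibiotics and remaining colon, and blanks should reveal reagent contamination. Depth also looks reasonable. If most reads are microbial, a carrier contributing 0.1% supplies 40,000 pairs, or about ten per kilobase of a 4 Mb genome. Carriers ten times rarer would often be missed, which limits the claim to detectable carriage but does not invalidate it.

A sample with a sufficiently abundant carrier should therefore pass. The harder question is whether a sample without one would fail. Six of the eight queries, BaiA, BaiB, BaiCD, BaiF, BaiG and BaiH, belong to large families found throughout gut bacteria. An E-value of 1e-5 establishes homology, but says little about substrate. Escherichia coli alone encodes short-chain dehydrogenases, the carnitine CoA ligase and transferase, many transporters, and a dienoyl-CoA reductase related to both BaiCD and BaiH. A community incapable of 7α-dehydroxylation could thus reach five genes without either of the more distinctive proteins, BaiE and BaiI.

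None of the safeguards separates these cases. The homologs are really in the stool, so the blanks would be clean, and at this depth they would easily supply two fragments each. Diverse references improve sensitivity but give unrelated functions nowhere better to match. Both groups could appear almost uniformly positive, concealing a real difference, while any difference that did emerge could reflect general community composition. Enterobacteria often expand in short bowel syndrome, making this especially relevant. Simply demanding more genes would still leave most of the evidence resting on family resemblance.

The analysis should not run as it stands, although the existing data remain suitable. Reads should be assigned competitively against Bai proteins and their non-Bai relatives, using cutoffs that reject simulated reads from known noncarriers, and a positive call should require a specifically assigned baiE among its five genes. With that definition, Fisher's exact test can proceed as a comparison of detectable genetic capacity.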